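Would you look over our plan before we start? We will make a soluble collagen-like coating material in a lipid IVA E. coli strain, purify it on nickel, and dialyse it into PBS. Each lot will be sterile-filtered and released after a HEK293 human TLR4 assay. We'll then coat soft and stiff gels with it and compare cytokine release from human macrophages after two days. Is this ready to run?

Your release test asks a contaminant to do something more particular than disturb the experiment. Tests with an additional hurdle return blanks for anything that can't clear it. In yeast, for instance, binding assays scored by growth can miss a short-lived partner, probably because it must persist as well as bind.

Your hurdle is TLR4 recognition. Macrophages also sense bacterial lipoproteins, the likely reason that cobalt-purified protein from these strains can be TLR4-negative yet stimulatory. I can only suspect the same of your coating, but you could end up reporting a response to stiffness that depends on bacterial residue.

I'd add polymyxin B treatment before coating, since it can remove much of this activity even when TLR4 detects nothing. Try a small portion with 200 µl of washed resin per milligram, mixing for 8 hours at room temperature. Use THP-1 reporters with added TLR4, MD2 and CD14 to judge it, because even good detectors of synthetic TLR2 ligands may otherwise respond poorly. Run treated and untreated material at equal concentrations beside buffer, ultrapure LPS and lipopeptide controls, and coat with lots that read like buffer.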